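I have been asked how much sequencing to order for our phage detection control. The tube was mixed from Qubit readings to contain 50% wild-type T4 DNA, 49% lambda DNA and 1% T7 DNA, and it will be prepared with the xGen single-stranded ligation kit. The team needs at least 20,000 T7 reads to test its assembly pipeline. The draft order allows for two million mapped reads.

That order assumes T7 really is 1%. But Qubit appears to under-read T4's glucosylated, hydroxymethylated DNA about threefold, so the tube holds extra T4. Ligation will recover it fairly well, and I would expect severe loss only if we switched to multiple displacement amplification.

Tripling T4's mass gives 150 + 49 + 1 = 200 parts. T4 takes 75% and T7 gets 0.5%, so I need about four million mapped reads, plus a margin. The factor rests on limited evidence, so I will compare absorbance with Qubit on the clean stocks before ordering.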